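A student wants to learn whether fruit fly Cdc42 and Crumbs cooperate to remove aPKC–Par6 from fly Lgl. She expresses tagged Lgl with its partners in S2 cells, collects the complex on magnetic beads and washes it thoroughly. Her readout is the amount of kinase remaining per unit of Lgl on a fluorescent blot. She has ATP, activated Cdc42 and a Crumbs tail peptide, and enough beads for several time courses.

**1. The usual approach adds ATP and regulators directly to the beads, which can hide regulation. Why?**

The regulators are thought to help ADP leave the stalled kinase. If isolation has already emptied the pocket, ATP releases most of the kinase unaided, and cooperation becomes hard to detect.

**2. What should she do instead?**

She should rebuild the stalled state with 10 µM ADP in buffer containing 10 mM MgCl2, trying 10–15 minutes without washout. At 16 °C, she takes time zero and adds neither regulator, each singly, or both (1.4 µM activated Cdc42 with 100 µM GTPγS; 100 µM peptide), then immediately 100 µM ATP. She samples through 15 minutes, fits the remaining fraction to P + (1 − P)exp(−kt), with plateau P, and compares initial rates, k(1 − P).

**3. How can she tell whether this suits her fly complex?**

Pocket occupancy is an inference, so she tests ATP alone on loaded and unloaded beads. Loading should slow release sharply, and the regulators should reverse that while doing little without ATP. Loading helps only if ADP departure is the regulated, rate-limiting step.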